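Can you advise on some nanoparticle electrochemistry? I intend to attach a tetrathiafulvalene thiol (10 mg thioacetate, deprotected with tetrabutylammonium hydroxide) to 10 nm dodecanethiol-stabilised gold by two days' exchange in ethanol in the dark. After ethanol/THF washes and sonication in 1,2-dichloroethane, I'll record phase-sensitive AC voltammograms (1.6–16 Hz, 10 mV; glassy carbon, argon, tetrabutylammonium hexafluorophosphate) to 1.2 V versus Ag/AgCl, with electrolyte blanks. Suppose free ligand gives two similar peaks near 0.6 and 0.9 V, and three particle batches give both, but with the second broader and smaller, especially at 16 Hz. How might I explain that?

Tetrathiafulvalene undergoes two one-electron oxidations, first to the radical cation and then to the dication. Every ligand that completes both steps contributes equal charge to each, but AC peak height also depends on how sharply the potential is defined and whether electron transfer keeps up with the modulation. A smaller second peak therefore need not mean fewer electrons.

One alternative is oxidation of the gold or its thiolate coating, which electrolyte blanks would not reveal. To mislead, it would have to supply substantial AC current at the ligand's potentials. These processes are largely irreversible, respond weakly to a small modulation, and are disfavoured on passivated gold in dry dichloroethane. They might raise the background near 1.2 V, but are unlikely to reproduce both ligand peaks. Core charging at 10 nm is also too finely spaced to give such a pair. Dodecanethiol-only particles would provide a simple check.

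Residual free ligand is another possibility, but it would have to survive the washes in quantity, and it gives two similar peaks. It cannot readily explain the selective change in the second. Likewise, uncompensated resistance should affect both peaks of comparable size, rather than single one out.

The likeliest explanation is that the ligand is attached and remains redox-active, with a second oxidation that is effectively slower on the particle. After the first step, the shell is already crowded with positive charge. Forming dications then requires overcoming repulsion, bringing in more hexafluorophosphate and possibly separating associated radical cations. Repulsion and varied local environments spread the potentials and broaden the peak, while slower electron transfer or coupled ion movement reduces it further at 16 Hz. A second-to-first peak ratio that recovers towards 1.6 Hz, with a greater phase lag for the second process, would support this reading, although it would not identify which step limits the rate.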